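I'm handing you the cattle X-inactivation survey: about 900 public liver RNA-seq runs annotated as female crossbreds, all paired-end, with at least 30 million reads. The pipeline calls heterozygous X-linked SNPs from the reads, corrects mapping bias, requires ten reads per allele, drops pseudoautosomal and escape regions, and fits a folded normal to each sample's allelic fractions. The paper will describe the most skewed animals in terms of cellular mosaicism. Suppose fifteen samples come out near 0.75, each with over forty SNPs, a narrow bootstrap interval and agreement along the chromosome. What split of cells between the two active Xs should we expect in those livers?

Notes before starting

The direct conversion is that 0.75 means three cells using one X for every cell using the other. That is biologically plausible, since inactivation is settled in a small embryonic population and fifteen out of 900 is a modest tail. Crossbreds can have strong cis-regulatory differences, especially with indicine ancestry, but those vary by gene and shouldn't give one value along the chromosome. Requiring ten reads per allele trims lopsided sites, so if anything it understates skew at low coverage.

But I have 900 runs, and nothing yet establishes that each is one animal. Livestock studies sometimes pool RNA, and a pool of heifers would still be annotated as female crossbred. My heterozygous sites come from the reads themselves. If two females with balanced inactivation contribute equally, any site heterozygous in one and homozygous in the other lands at 0.25 or 0.75. Some sites would sit at 0.5, but one-in-four sites should usually dominate, so the folded fit could land close to the very value I'm being asked about.

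Forty SNPs, a tight bootstrap and agreement along the X don't exclude that, because pooling affects the whole chromosome reproducibly. Even if only a percent or two of runs are mixtures, picking the most skewed would concentrate them. Blood chimerism from a twin is another way cattle acquire a second genome, though blood-derived cells should supply too little liver RNA to produce this much imbalance.

The autosomes separate the explanations. X inactivation leaves them centred on 0.5, whereas a mixture displaces them too. I'll run the same fit on autosomal SNPs in the fifteen, alongside some unremarkable samples, before assigning any cellular split. Where autosomes are balanced, I'll be fairly confident of roughly 75:25. Where they also show quarter fractions, I'll drop the run, since its animals could all be near 50:50. I rate mixing a substantial risk, though I can't yet say how many it explains.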